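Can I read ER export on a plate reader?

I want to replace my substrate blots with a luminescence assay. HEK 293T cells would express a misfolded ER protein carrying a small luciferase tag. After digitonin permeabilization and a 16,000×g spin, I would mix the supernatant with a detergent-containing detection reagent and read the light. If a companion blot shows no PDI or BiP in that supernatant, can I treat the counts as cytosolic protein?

Treat them as the most free protein you could have extracted. Changing the detector leaves the sample unchanged. Small membranes lacking PDI and BiP can survive that spin in suspension, and your detergent will expose any tagged cargo inside.

Before adding reagent, ultracentrifuge the supernatant at 100,000×g for 30 minutes at 4°C. Read matched amounts from before and after. By blot, confirm that Hsp90 remains and that the membrane protein ERGIC-53 is absent, along with both ER markers. If the counts fall appreciably, use only cleared samples for your plates.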